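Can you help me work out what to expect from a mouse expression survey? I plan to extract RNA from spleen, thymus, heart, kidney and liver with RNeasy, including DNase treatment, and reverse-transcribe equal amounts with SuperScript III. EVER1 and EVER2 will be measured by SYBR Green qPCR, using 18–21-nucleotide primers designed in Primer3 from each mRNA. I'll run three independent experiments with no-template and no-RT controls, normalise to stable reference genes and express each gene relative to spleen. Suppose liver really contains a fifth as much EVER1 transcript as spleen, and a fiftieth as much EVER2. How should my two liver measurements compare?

I'll trace what each step could do to these transcripts. RNeasy's guanidinium stops RNases, and its silica loses small RNAs but retains both messages. DNase could leave some genomic DNA, which would matter most for scarce liver EVER2, but the no-RT controls would expose it. Residual salt or ethanol, and losses on plastic, should affect the reference genes too. SuperScript III may copy the two messages unequally, but that largely cancels when each is compared with itself in spleen.

SYBR Green also lights up unintended products, so could the EVER2 primers be reading EVER1? With similar spleen levels, cross-amplification of roughly 10% would double the liver EVER2 figure. That requires both primers to bind the wrong paralogue well, which is unlikely for such divergent sequences. Primer dimers should appear in the no-template controls, and melt curves would flag most other products.

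I expect liver EVER1 to read about 0.2 of spleen and EVER2 about 0.02, a tenfold difference in relative expression. At near-perfect efficiency, those are normalised delays of about 2.3 and 5.6 cycles. This means EVER2 is tenfold more depleted in liver, without establishing the absolute ratio of the two transcripts.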